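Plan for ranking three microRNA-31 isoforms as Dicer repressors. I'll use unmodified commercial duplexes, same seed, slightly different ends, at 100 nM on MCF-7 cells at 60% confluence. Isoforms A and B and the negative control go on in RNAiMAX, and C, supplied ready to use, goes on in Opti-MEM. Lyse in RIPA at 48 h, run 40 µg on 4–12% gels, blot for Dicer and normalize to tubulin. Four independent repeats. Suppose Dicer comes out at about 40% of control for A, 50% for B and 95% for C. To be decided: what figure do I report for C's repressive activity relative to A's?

Report no figure for C relative to A, because this design does not test C's activity. The arithmetic would give 5% knockdown against 60%, or about 8% of A's activity, but that comparison is dominated by delivery.

A and B are complexed with RNAiMAX, whereas C has only Opti-MEM, which is a medium and contains no transfection agent. Unmodified RNA duplexes are large and highly charged, and very little reaches the cytoplasm of MCF-7 cells unaided, even at 100 nM. Being supplied ready to use does not make a duplex self-delivering. Dicer at 95% of control is therefore expected whether C is potent or inactive, and four repeats would only reproduce the same delivery failure. C also lacks a matched control, since the negative control receives lipid.

Change the plan so that all three isoforms and the control go on at 100 nM with the same amount of RNAiMAX, side by side. If the samples already exist, record about 60% repression for A and 50% for B, and mark C as needing to be repeated.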